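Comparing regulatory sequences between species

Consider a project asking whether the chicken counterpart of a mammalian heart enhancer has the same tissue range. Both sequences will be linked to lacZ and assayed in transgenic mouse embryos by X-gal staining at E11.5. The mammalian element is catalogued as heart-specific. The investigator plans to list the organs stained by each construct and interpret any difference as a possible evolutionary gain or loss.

Some enhancers catalogued as heart-specific also drive reporter expression in the E11.5 mouse liver. With mm101, for example, stain lies in sinusoidal cells resembling erythroblasts. The evidence is qualitative, consisting of expert inspection and images of single embryos, and concerns certain heart enhancers that are also accessible in human fetal liver. Whether chicken sequences behave similarly is an open question. Nevertheless, liver stain from the chicken construct could be mistaken for an evolutionary difference if the mammalian annotation is simply trusted.

The essential step is to score the liver deliberately for both constructs. Code the intact embryos to conceal sequence origin and annotation, and record a separate liver verdict for each. When there are many pairs to review, fetal liver accessibility is a reasonable first guide to priority, although it is unproven as a screen and its absence does not exclude activity.

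Next, section a few embryos that still appear negative. Process a known liver-positive embryo and an X-gal-stained nontransgenic embryo with them. Omit xylene as a precaution, since it might dissolve the stain. Allowing 20 minutes per step, dehydrate in 80% ethanol, 95% ethanol and three changes of 100% ethanol, then pass through paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Embed, cut at 5 µm, and image in bright field and with H&E. Interpret the batch only if the positive liver remains blue and the nontransgenic liver has no blue stain.

Sections do reveal liver activity, but they have not been shown to outperform attentive rescoring. The liver's colour and position beneath the heart may conceal stain, or visible stain may merely go unrecorded.

Let the comparison set the procedure. Where reporter-specific stain emerges only in sections, section such embryos before declaring either species' enhancer inactive in liver. Where the two readings agree, compare the species using whole mounts with explicit liver scores, and reserve histology for ambiguous patterns or cellular detail.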